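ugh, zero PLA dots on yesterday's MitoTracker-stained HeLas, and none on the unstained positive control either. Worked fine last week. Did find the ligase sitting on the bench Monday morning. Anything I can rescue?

Possibly, yes. The ligase is the likely culprit, since your unstained positive control failed too. Without ligation nothing amplifies, but the probes may still be bound.

- Keep the samples wet, dark and at 4 °C, and get fresh ligase and ligation buffer, since ATP degrades too.
- Try the positive control first. If mounted, soak the coverslip off in Wash Buffer A, then wash well.
- Repeat ligation (30 minutes) and amplification (100 minutes) at 37 °C, assuming Duolink.

If dots return, do the HeLas, but treat them as qualitative and repeat for counts. If not, run a new positive control from the primaries onward with fresh polymerase too, as it may have been left out as well. Any spare fixed coverslips will save you replating.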